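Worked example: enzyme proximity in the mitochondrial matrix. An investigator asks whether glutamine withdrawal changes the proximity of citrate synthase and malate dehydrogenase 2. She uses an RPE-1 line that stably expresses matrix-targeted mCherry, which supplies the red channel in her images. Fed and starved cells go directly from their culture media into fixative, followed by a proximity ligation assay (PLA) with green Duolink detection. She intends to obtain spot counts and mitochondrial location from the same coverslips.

Before accepting such a design, ask how the mitochondria were labeled. Loading live cells with MitoTracker Red CM-H2XRos can reduce the number of PLA spots detected, and because uptake depends on membrane potential, the loss may differ between conditions. Experiments using that dye therefore need unstained coverslips for counting. The evidence is limited and does not establish a problem with mitochondrial labels in general.

In this example the red signal comes from a protein that the cells make themselves, and no dye is loaded. The investigator can go ahead with one set of coverslips for both measurements.

1. Seed fed and starved groups in parallel for each independent experiment. Include controls that omit a primary antibody and, ideally, cells lacking one target, to reveal background signal.
2. Fix in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100.
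3. Take all coverslips together through blocking, overnight primary antibodies, PLUS and MINUS probes, ligation and amplification. Mount with DAPI.
4. Acquire z-stacks through whole cells in the blue, green and red channels, with identical settings for both groups. Confirm that mCherry still outlines the network clearly after processing.
5. Make maximum projections of the green channel and apply a common threshold chosen using the negative controls. Spots per cell equals total spots divided by nuclei.
6. Return to single optical planes in the same stacks to overlay spots on mitochondria. A projection can make objects at different depths appear to overlap.
7. Measure mitochondrial volume per cell from the mCherry outline. If starvation changes it, also report mean spots per cell divided by mean mitochondrial volume per cell, so that a change in content is not mistaken for a change in proximity.

The groups can then be compared across independent experiments in the usual way, with counts and overlays drawn from the same cells.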